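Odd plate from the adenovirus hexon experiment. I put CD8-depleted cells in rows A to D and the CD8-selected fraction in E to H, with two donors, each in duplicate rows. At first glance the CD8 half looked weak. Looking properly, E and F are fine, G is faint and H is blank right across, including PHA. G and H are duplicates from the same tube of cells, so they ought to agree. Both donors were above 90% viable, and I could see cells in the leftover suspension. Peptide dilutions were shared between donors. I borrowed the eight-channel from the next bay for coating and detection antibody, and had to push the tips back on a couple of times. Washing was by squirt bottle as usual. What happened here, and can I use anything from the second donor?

Most likely the borrowed pipette underdelivered at one end, leaving G short of antibody and H with none. Loose tips fit, and a biological difference wouldn't split duplicates.

1. Test the pipette by dispensing dyed water with the same tips and volume. Low delivery or dripping in the last two channels would support this. Use matching tips, or have the seals serviced.
2. If it passes, consider whether the cells settled or ran short during plating, since cells in the tube don't prove that H received any. Remix before each row and prepare 15% extra.

The second donor's CD8-depleted rows are usable if their duplicates agree and the medium and PHA controls pass. Record that donor's CD8 result as a technical failure. Clear spots above background in G suggest peptides to retest, but its counts and negatives aren't reliable. Redeveloping is unlikely to help, because cytokine that wasn't captured has been washed away.

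Repeat from another vial, running both fractions if you want to compare them directly. If cells are scarce, prioritize the CD8 fraction with medium, PHA, a hexon pool and any candidates from G. Check liquid levels in the tips at each antibody step, and look across the wells after coating. Replace any other plates coated in that session, as they may have the same fault.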